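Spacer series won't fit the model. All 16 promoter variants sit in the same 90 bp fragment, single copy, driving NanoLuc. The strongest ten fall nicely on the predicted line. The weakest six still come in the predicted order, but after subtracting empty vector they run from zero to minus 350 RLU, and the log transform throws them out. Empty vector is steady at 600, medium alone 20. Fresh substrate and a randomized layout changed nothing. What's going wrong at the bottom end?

You're most likely subtracting too much, because the empty vector has background that your variants don't share. Add the 600 back and the weakest six read 600 down to 250 RLU, all far above medium and still in the predicted order. That looks like real promoter activity on a background of no more than about 250.

There are three explanations worth considering, likeliest first.

1. The empty vector has a weak promoter in its cloning site or across the junction, which inserting the fragment removes or disrupts. A matched inactive insert is the fix.
2. Transcription reads through from upstream, and the 90 bp fragment reduces how much reaches NanoLuc. A strong upstream terminator should lower the empty vector's signal if so, whereas it would leave a junction promoter alone.
3. The empty vector makes a different 5′ leader, so its background transcripts are more stable or better translated. The matched insert corrects for this too.

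I'd build the same 90 bp fragment with both the −10 and −35 elements destroyed, ideally in two different ways in case one creates a new promoter. Run those beside the empty vector, the weakest six and a couple of strong variants, using at least three independent cultures harvested at the same OD. If the dead versions read around 250 or below, that confirms the blank was the problem and gives you the right baseline.

Meanwhile, you can refit the data you have. Subtract only the medium, normalise to cell density and model the signal as a constant background plus a scale factor times predicted strength. Take logs of the measurements and of that whole sum when fitting, which keeps all 16 points. Treat the fitted background as provisional until the dead controls agree with it.

If the bottom six still bend away from the line, map their transcription starts by 5′ RACE, since a second start site can take over as the main promoter weakens.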